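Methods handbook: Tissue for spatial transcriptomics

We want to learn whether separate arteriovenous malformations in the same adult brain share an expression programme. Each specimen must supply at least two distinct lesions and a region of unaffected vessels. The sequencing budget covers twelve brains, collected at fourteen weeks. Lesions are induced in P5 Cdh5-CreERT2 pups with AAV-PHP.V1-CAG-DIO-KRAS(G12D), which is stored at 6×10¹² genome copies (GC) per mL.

The natural first move is to trim a standard gene-delivery dose to around 1×10⁹ GC. That produces nearly 60 lesions per brain, which lowers survival and makes it hard to find either isolated malformations or clean reference tissue. You need about one-thirtieth as much.

1. Calculate the dose as the desired mean count × 1.6×10⁷ GC. Begin near 3×10⁷ GC for about two lesions. So little suffices because each lesion needs only a rare initiating event.

2. Check every new lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, scoring number, separation and survival at fourteen weeks. The data behind the formula are sparse, and stated titres vary. Repeat this after changing age, capsid, promoter or background.

3. Make serial dilutions in PBS with 0.001% Pluronic F-68, which limits losses to plastic. Dilute 1:100, then 1:10, then mix with an equal volume of diluent to reach 3×10⁹ GC/mL.

4. Anaesthetise P5 pups and inject 10 µL retro-orbitally. Give 100 µg tamoxifen in corn oil subcutaneously during the same session, since the dose assumes this timing.

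5. Treat Cre-positive controls with empty vector and tamoxifen, so that expression changes from the procedure can be recognised.

6. Enrol required brains/(survival fraction × suitable fraction). For Poisson counts with mean 1.9, only about 57% have two or more lesions. With survival assumed at 80%, 12/(0.80 × 0.57) rounds up to 27 Cre-positive pups. Add a margin and revise from your pilot.

7. Examine the full brain before choosing sections, as lesions lie unpredictably and may be just 300–500 µm wide. Reserve extra animals for latex infusion and clearing to confirm arterial feeders and draining veins.

8. Reduce the dose tenfold or more if lesions number dozens or pups die around weaning. Look at the spleen and spinal cord, which can also bleed.

9. Interpret shared signatures cautiously, because viral KRAS overexpression may not mirror patient lesions.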